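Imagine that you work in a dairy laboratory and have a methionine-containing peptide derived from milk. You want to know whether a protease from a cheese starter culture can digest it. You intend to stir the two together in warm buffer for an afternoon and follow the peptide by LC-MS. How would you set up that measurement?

Notice that you are identifying an oxidizable peptide by its mass. One added oxygen adds 16 Da, so an uncut chain leaves your window and looks digested. Elabela-32 incubated with rat neprilysin can become nearly half oxidized in two hours without detectable cutting. For your peptide, check that risk with full scans at the start and finish. If oxidation is appreciable, add the oxidized and unmodified full-length areas in every aliquot, assuming similar signals per mole. Divide by an internal standard and compare with time zero. Call it digestion when that total falls and fragments grow.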